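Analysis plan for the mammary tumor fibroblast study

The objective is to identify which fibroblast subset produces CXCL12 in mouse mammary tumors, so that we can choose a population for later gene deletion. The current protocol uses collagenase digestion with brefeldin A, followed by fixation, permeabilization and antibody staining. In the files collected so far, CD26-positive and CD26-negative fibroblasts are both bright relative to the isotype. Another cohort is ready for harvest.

Add a surface-only CXCL12 stain and sorted-cell qPCR for each subset. The current protocol also counts chemokine captured on the cell exterior, which brefeldin A does not remove and an isotype cannot reveal.

From every tumor, stain one aliquot intact on ice and another after permeabilization, keeping antibody and settings matched. Subtract each aliquot's own background from its median, then compare subsets on total minus surface, treating this as an approximation. Assign production only where internal protein and transcript agree. A largely external signal with scant transcript suggests capture and makes that subset a poor deletion candidate.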